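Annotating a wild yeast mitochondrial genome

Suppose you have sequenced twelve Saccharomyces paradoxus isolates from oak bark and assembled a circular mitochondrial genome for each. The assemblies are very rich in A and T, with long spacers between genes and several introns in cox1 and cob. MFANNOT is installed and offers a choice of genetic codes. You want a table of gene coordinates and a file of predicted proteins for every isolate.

Locate the genes with code 4 (`-g 4`), even though Saccharomyces uses code 3. Under code 3, AUA means methionine, and MFANNOT accepts it as a start, although it is not an established initiator in yeast mitochondria. AT-rich spacers are full of this triplet, so many genes are made to begin too far upstream. The extensions stay in frame and pass checks for missing genes and internal stops.

Code 4 introduces no premature stops, because both codes share stop codons and read UGA as tryptophan. Its proteins must be discarded, however, since they have leucine for threonine at CUN and isoleucine for methionine at AUA. Extract the exons at the code 4 coordinates, join them, and translate them yourself with code 3. Record code 3 in any exported files.

Finally, confirm that each core gene begins with AUG, and align its protein with curated homologs. An overhang beginning at AUA ahead of the conserved methionine suggests a false start. Look also for truncations, readthroughs and misannotated introns, which changing codes does not repair.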